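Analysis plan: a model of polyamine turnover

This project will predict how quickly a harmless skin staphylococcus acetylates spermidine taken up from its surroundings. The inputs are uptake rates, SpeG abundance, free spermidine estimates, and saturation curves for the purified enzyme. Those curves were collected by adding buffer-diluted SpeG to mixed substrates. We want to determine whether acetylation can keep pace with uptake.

The existing curves will not be used alone to set the model's parameters. SpeG has an allosteric polyamine site, and assays begun with polyamine-free enzyme can underestimate efficiency by a factor of around a thousand. An error that large could reverse our conclusion.

We will first remeasure rates with spermidine present at every dilution, using 4 mM in storage and 0.4 mM in the 40× working stock. Enzyme will rest at each test concentration until longer pre-incubation has no effect, and acetyl-CoA will then initiate the reaction at 1 mM final. Consumption will be held near 10%, and concentrations will include the 10 µM carryover. An unprimed series will match all other conditions, because the contribution of pre-incubation itself is unsettled.

Each series will be fitted to v = kcat·E·Sⁿ/(Kⁿ + Sⁿ), where E is monomer concentration, S is spermidine concentration, and K is its half-saturating value. We will compare free n with n = 1.

Because the predominant cellular state is unknown, we will simulate both parameter sets, labelled by addition order. If their answers differ, we will report the question as unresolved.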